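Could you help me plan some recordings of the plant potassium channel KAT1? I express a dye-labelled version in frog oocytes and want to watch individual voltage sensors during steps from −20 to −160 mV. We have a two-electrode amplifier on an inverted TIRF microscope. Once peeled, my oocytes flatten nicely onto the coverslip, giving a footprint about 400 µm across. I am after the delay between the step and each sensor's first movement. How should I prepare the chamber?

Your priority is to keep a conducting layer of saline under that footprint by coating the glass with high-molecular-weight polyethylenimine (PEI). Otherwise the membrane seals down and charges slowly, adding to every delay without any warning from the amplifier.

You can estimate the lag as ρCa²/(6h), using saline resistivity (0.8 Ω·m), capacitance per area (0.01 F/m²), footprint radius and gap height, respectively. For your cells, expect around 10 ms at 5 nm and 1 ms at 50 nm, or longer with folded membrane. A BSA block supplies too little height. PEI may sound like an adhesive because it is cationic, but it forms a wet cushion that leaves the membrane within TIRF's reach of about 100 nm.

1. Get trained to handle piranha, and wear protective gear at a fume hood. Add three parts 30% hydrogen peroxide slowly to seven parts concentrated sulfuric acid, and clean the glass in it. Exclude organics and never cap it.
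2. Wash the coverslips thoroughly and keep them in water.
3. Immediately before recording, blow one dry with nitrogen and fit a cured silicone well.
4. Make pH 7.4 saline from 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES.
5. Fill the well with about 8.6 mg/mL of 750 kDa PEI in that saline. Wait 30 minutes, flush repeatedly with saline and leave it full.
6. Shrink an oocyte in hypertonic solution, remove its vitelline membrane and set it down gently.

The evidence covers faster dye responses and single-molecule work with long pulses, so verify the speed yourself. Record di-8-ANEPPS signals from the footprint on treated and untreated glass. You need charging several times faster than your shortest delay, and should alter the coating or shrink the footprint if it falls short. Check that single spots remain detectable and that their average matches the macroscopic signal. Use cut-open fluorimetry to confirm anything fast.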